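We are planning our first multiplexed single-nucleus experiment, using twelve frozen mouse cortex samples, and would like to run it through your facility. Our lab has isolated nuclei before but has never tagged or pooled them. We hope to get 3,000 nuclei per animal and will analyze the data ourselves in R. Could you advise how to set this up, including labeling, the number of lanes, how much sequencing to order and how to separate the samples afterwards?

I'd hash each sample with an oligo-conjugated anti-nuclear pore antibody, pool all twelve, and run three GEM-X 3' lanes targeting 17,000 nuclei each. That should leave about 3,000 per animal after doublets and unassigned nuclei. On Next GEM, use four lanes of 13,000 to 14,000.

Pilot two spare samples first, because nuclei tag less cleanly than cells. Remove myelin, Fc block, and stain up to a million nuclei in 100 microliters for 30 minutes on ice, titrating from 0.25 to 1 microgram of antibody. Use 1 to 2% BSA and RNase inhibitor, wash three times, and expect to lose half. Count with a fluorescent stain, pool equally, strain and load promptly. If twelve preparations are too many at once, run two batches of six with balanced experimental groups, two lanes each.

Order about 30,000 expression read pairs per recovered nucleus, roughly 1.5 billion in total, plus 2,000 per nucleus for hashtags. About 100 tag UMIs per nucleus is usually enough, so top up toward 5,000 reads only if counts are sparse or noisy.

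Run Cell Ranger with introns included, then demultiplex each lane with deMULTIplex2, trying demuxmix if background is high. Seurat's HTODemux can overcall doublets at high tag depth, though this is less certain for antibody-tagged nuclei. With any caller, check for roughly 6% cross-sample doublets (10% on Next GEM) and few unassigned nuclei. Follow with scDblFinder and pseudobulk by animal. Genotype demultiplexing cannot rescue inbred mice, so if the pilot tags poorly, use on-chip multiplexing, or Flex if a probe-based readout suits you.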